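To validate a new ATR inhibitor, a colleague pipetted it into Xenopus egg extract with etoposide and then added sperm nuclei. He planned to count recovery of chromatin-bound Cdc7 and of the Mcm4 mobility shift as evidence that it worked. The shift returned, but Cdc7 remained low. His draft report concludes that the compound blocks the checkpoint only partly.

The etoposide went in before the sperm. That traps topoisomerase II on decondensing chromatin and yields undersized nuclei with little Cdc7, which even complete checkpoint inhibition would not restore. The Mcm4 shift probably vanished because this shortage let checkpoint-driven dephosphorylation win. He should add etoposide about 30 minutes after sperm, once nuclei are visible, and judge the compound by phospho-Chk1, since Mcm4 may then stay shifted. Reports from different labs are mixed, so he should check both timings himself, with 5 mM caffeine as a reference.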